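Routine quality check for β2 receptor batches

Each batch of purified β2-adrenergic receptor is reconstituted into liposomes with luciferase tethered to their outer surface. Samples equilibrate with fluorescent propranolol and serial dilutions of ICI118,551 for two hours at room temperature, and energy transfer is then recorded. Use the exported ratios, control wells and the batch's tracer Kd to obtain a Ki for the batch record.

1. Keep the room-temperature incubation. Ice is needed for this pair in live cells, where low ICI118,551 doses raise BRET even with endocytosis blocked, possibly through receptor delivery to the surface. Liposomes have no trafficking machinery, so that concern does not apply.
2. Remove background by subtracting the tracer-free ratio, then scale to tracer alone so that batches are comparable.
3. Fit the standard one-site curve, since receptor number is fixed and signal follows occupancy.
4. Record Ki = IC50/(1 + [tracer]/Kd), using the room-temperature Kd to correct for tracer competition.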